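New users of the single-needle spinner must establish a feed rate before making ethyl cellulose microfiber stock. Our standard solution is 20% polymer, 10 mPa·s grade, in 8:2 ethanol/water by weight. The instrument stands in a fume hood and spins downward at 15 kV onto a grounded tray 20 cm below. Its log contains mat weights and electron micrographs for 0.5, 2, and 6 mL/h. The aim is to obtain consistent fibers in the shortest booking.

1. Confirm that the pump can deliver 150 mL/h, because back pressure can stall it.
2. Try 1, 10, 30, 60, 100, and 150 mL/h without stopping at poor results, because stability can return at 100 and above.
3. Accept a retracted cone if the jet is steady. This state normally deposits porous microfibers, more uniform than those at 1 mL/h, without wet splatter.
4. Image the dried mats and book time using the fastest repeatably steady rate that gives distinct, bead-free fibers, because watching the jet cannot establish fiber quality.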